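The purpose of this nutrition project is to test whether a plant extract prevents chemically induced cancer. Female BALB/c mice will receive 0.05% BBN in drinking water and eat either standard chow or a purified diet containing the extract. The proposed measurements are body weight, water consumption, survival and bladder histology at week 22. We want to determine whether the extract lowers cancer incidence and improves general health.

Upper tract urothelial carcinoma will replace bladder cancer as the primary outcome. Most chow-fed BALB/c females at this dose develop it by weeks 17–20, making it the likeliest cause of wasting and early death. Bladder histology alone would miss most disease.

Both arms will receive the same base chow. Purified feed can itself sharply reduce upper tract cancer without preventing bladder cancer, for unknown reasons, and the extract would wrongly get the credit.

Welfare monitoring will begin in month one, and necropsy will move to week 17. Both kidneys, both entire ureters and the bladder will be sectioned from all animals, including early deaths and untreated controls.

For each arm, upper tract cases are C = left-positive + right-positive − bilateral. With E mice examined and U unexamined deaths, incidence is C/E, bounded by C/(E + U) and (C + U)/(E + U). Bladder incidence will be reported separately.

Losses will be attributed to upper tract cancer only when histology shows invasion and water consumption was normal. Because supporting evidence is sparse, a local pilot will first verify site and timing.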